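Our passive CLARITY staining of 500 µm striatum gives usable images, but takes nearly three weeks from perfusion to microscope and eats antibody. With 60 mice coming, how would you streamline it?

I'd cut the SDS step first. At 500 µm, one or two days in 200 mM SDS at 37°C is often enough, and by three, labeling can already be shallower, probably through epitope damage. This may not hold for your gel and antibodies, so confirm it in the pilot below. Slices can still look cloudy, because index matching finishes the job.

Aim for about ten days. Allow one for postfixation, one for slicing and monomer infiltration, two for polymerization and SDS, one for warm PBS-Triton washes, three for a directly conjugated primary, one for washing and one for index matching. An unconjugated primary adds two or three days, for which Fab secondaries are a good choice.

To save antibody, trim to the striatum and rock each slice in 250 to 300 µl in a sealed tube. Start around 1:200 and titrate, remembering that abundant targets such as TH or DARPP-32 can exhaust a dilute solution.

Before the cohort arrives, compare 1, 2 and 3 days of SDS against your current protocol at two antibody concentrations, judging each antibody by its depth profile and signal at the center. Then run batches of 10 to 12 mice with experimental groups balanced, identical timings and one antibody lot. Keep spare slices in PBS with azide at 4°C.

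If you only need cell counts or intensity, ordinary 50 µm sections will be faster and cheaper. For endogenous fluorescence alone, try CUBIC and skip both gel and antibodies.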